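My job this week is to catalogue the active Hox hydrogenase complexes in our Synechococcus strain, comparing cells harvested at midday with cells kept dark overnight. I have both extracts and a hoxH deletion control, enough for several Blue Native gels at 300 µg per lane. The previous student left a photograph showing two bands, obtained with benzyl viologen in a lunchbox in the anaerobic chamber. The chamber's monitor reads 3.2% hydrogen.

Those two bands may only be the forms that manage on scarce hydrogen. The chamber offers around one thirtieth of what pure gas would, which can leave even a dominant complex unstained. I can't base a catalogue on that.

I'll close my gel in a gas-tight jar of anoxic buffer with 1 mM benzyl viologen, flush it with 100% H2 at our vented station, and photograph through the glass until bands stop appearing. A twin gel, with the same load, dye and duration, can stay in chamber gas to tell me which forms need more hydrogen.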